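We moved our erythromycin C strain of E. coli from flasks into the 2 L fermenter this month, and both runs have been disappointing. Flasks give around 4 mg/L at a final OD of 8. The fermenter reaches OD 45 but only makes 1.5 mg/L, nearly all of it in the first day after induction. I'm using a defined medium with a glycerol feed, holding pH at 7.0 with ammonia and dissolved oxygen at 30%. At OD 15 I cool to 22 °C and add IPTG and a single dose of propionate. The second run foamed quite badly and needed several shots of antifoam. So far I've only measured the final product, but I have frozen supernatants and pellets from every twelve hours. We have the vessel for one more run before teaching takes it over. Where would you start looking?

I'd start by measuring propionate in your frozen supernatants. You have over five times the biomass drawing on a single dose, and running out would explain production stopping after a day. An organic acid HPLC run should give you acetate and glycerol too. If propionate disappears as production stops, feed it to hold roughly 5 to 20 mM, using the measured consumption to set the rate.

Next is plasmid loss, which is worse at high density, especially with ampicillin or carbenicillin. Compare early and late pellets by qPCR for each plasmid, and check the synthase bands on a gel. If plasmids are being lost, use fresh transformants, a shorter seed train and earlier induction.

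Third is the feed or medium. Acetate above about 2 g/L or accumulating glycerol means you should slow the feed, since demand falls sharply at 22 °C. If your flasks use rich medium, try them in the defined one. Also look for 6-deoxyerythronolide B and later intermediates by LC-MS, as a buildup would point to the tailoring steps. Antifoam is unlikely to be the cause, since both runs were poor.

If you can't get results before the last run, feed propionate, induce at OD 5 to 10 and keep glycerol limiting. Move 50 mL into a flask just after induction, so that you can tell a bad culture from bad vessel conditions.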